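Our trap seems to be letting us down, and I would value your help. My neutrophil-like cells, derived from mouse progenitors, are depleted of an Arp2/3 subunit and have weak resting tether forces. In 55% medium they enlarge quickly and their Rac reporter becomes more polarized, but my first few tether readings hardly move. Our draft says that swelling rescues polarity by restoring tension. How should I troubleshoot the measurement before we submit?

The trap may be right. Even doubling a round cell's volume calls for only about 60% extra area, and neutrophils store around 100%. That store appears to pay out at nearly steady tension, including in cells whose resting force is weak. The literature is divided, however, so find out what your line does.

Begin by treating wild-type cells with an Arp2/3 inhibitor. Seeing the expected drop in force will establish the instrument's sensitivity.

Next, decide what increase would matter. A 20% tension increase, for example, means about 10% more force at fixed bending rigidity. Follow individual cells through dilution or an isotonic exchange, tracking volume too, and plan enough pairs to resolve that difference. Sample while polarity is recovering, remembering that a brief spike could escape you.

If the confidence interval excludes your chosen increase, revise the draft to say that polarity improved without a detectable sustained rise in tension. The rescue cannot overrule the force readings. Finally, confine the cells in isotonic medium. Recovery there would favor shape or curvature over osmotic side effects.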